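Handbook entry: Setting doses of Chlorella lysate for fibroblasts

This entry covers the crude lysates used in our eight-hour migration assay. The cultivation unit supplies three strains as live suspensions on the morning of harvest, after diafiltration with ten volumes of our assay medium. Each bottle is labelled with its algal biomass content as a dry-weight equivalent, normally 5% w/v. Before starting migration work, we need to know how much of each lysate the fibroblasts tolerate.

Most people would homogenise the suspension as supplied and dilute it until the fibroblasts survive, and that is correct here. Preliminary washing is needed for dried powders, whose growth-medium residues dissolve into the lysate and can inflate its toxicity. These algae have never been dried, and their growth medium has already been replaced with assay medium, so proceed directly.

1. Mix the bottle and record its biomass content. Algae settle, and an unmixed sample will give the wrong dose.
2. Bead-homogenise at 4°C to limit heat damage. Check breakage under the microscope, because a strain that stays intact releases less material and may seem milder.
3. Spin at 200 × g for 10 minutes and keep the supernatant. This removes beads and coarse fragments, whereas harder spins or filtration may also remove lipophilic constituents.
4. Freeze single-use aliquots at −70°C, so that the titration and the migration assay use material with the same history.
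5. Prepare tenfold dilutions from 1% to 0.0001% w/v to cover a broad range. The final concentration is the labelled concentration divided by the total dilution factor, so a 5% stock diluted fiftyfold gives 0.1%.
6. Expose fibroblasts for the whole eight hours alongside medium-only controls, then measure viability. An earlier reading could miss slowly developing damage.
7. Test closer steps between the highest harmless dose and the lowest harmful one, since tenfold steps only bracket the limit.
8. Work at about half each strain's limit and confirm viability during the migration assay, because dying cells can be mistaken for slowly moving ones.

Record differences between strains as differences in the tolerability of their lysates under these conditions. Repeat the titration if you lengthen the exposure.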